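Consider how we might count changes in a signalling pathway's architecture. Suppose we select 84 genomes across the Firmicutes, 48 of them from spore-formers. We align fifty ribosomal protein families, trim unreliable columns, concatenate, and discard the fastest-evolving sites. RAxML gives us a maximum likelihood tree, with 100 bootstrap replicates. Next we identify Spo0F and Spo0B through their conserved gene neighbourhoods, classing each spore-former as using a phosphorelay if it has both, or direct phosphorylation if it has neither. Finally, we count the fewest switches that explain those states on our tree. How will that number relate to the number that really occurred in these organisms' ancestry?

We would naturally read our count as a minimum. Parsimony finds the fewest changes that explain the living species, so it misses a switch that was later reversed, merges parallel switches in neighbouring lineages, and sees nothing in lineages that died out.

Could we instead overcount, because our choice of genomes or errors in the tree scatter the two architectures artificially? Sampling alone cannot do this. On a correct tree, removing species can only lower the minimum or leave it unchanged, and adding species cannot erase changes already required. A wrong tree can inflate the count, but it must misplace lineages so as to break up groups that really share an architecture. Rearranging branches within a uniform group changes nothing. Fifty ribosomal proteins supply thousands of positions, independent of the pathway we are scoring, and removing unreliable and fast-evolving sites reduces the risk of false groupings. Some short, deep branches may remain uncertain and shift the count by a step or so, which we can see by recounting on our 100 bootstrap trees. To turn one switch into many, however, we would need several lineages to be seriously misplaced, which is unlikely with these data.

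We should therefore treat the number as a lower bound, give or take that small uncertainty in the tree. The real history probably involved at least as many switches, and may have involved more.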